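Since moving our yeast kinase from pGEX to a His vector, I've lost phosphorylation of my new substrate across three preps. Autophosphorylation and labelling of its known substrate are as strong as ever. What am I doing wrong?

Probably nothing. Your kinase is active, so my best bet is that GST was helping it phosphorylate the new substrate. A GST fusion can label a protein that the kinase alone doesn't, while behaving normally on its known substrate. These are the possibilities, likeliest first:

1. The activity depended on GST. If your substrate is also a GST fusion, the tags may have associated. Alternatively, GST may alter the kinase's conformation or grip on a weak substrate, or bring along a contaminant. Cleave the tag from the old kinase and, separately, from the substrate if it has one, then remove the free GST and protease.
2. The new construct disturbs a docking surface that only this substrate needs. Compare the construct boundaries, then remove the His tag or move it to the other end.
3. The purification changed something this substrate is sensitive to, such as salt, imidazole or leached nickel. Exchange both kinases into the same buffer.

The quickest test is one gel comparing mock-treated and cleaved halves of a GST-kinase prep with His-kinase, at equal molar concentrations in the linear range. Assay each on the known substrate and one batch of the new substrate. If cleavage abolishes labelling of only the new substrate, that activity depended on the GST preparation. If both signals go, suspect enzyme damage. If the cleaved kinase still labels both, pursue the construct or buffer. If even intact GST-kinase fails, remake the substrate.

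Should it prove GST-dependent, don't credit the original result to the kinase itself, even if a kinase-dead control was blank, since that loses tag-enabled activity too. A partner might still enable phosphorylation in yeast, so try kinase immunoprecipitated from cells, or compare the substrate on Phos-tag gels from wild-type and kinase-deficient strains before dropping it.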